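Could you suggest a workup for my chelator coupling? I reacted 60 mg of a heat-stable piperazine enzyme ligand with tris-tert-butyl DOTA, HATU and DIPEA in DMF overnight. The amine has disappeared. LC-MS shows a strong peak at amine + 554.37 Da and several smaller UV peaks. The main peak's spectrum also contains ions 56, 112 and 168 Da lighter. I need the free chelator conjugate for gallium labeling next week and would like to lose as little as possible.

Crowded traces in DOTA couplings usually come from reagents, their byproducts and modified forms of the conjugate. When the reagent is unprotected DOTA-p-nitrophenyl ester, those forms can include product with extra nitrophenyl groups, 121 Da apiece, which is worth warming before purification. You used tris-tert-butyl DOTA with HATU. Its other acids are blocked and there is no nitrophenyl source, so heating has nothing of that kind to recover.

Follow the ordinary route. Your main peak has the right mass for the protected conjugate. The lighter ions share its retention time and fit losses of isobutene in the ion source.

1. Purify the protected conjugate by C18 HPLC to remove coupling reagents and minor products, and dry it.
2. Stir it in 95:2.5:2.5 TFA/triisopropylsilane/water at room temperature. Follow the reaction by LC-MS until amine + 386.18 replaces the protected forms, which may take several hours or overnight.
3. Evaporate, repurify in water/acetonitrile with 0.1% TFA, and freeze-dry the clean fractions. Use metal-free water and vessels, since stray metals compete with gallium.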